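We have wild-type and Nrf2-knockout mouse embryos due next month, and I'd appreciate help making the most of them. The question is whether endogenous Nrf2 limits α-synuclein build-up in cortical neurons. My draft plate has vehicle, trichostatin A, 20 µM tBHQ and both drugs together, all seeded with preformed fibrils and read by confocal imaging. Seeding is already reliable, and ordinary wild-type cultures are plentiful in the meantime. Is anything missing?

Your controls are sound, but tBHQ could leave both genotypes looking negative. It can induce Nrf2 targets without lowering α-synuclein, and 20 µM is within the range that injures neurons. Its oxidative effects may counteract Nrf2, though we cannot yet be sure of that.

Spend this month selecting the activator in ordinary cultures. Test tBHQ at 1, 10 and 50 µM beside CDDO-TFEA at 5, 50 and 250 nM, collecting RNA at 8 hours. Read activation from Srxn1 in astrocytes, as repressed neurons won't respond. Read stress from Jun in neurons grown without astrocytes, and keep sister wells for survival at 24–48 hours. At equivalent Srxn1 induction, reject anything that elevates Jun or costs cells. I expect 250 nM CDDO-TFEA to pass, but it too is an electrophile, so check.

When the embryos arrive, keep your four arms, using 1 µM trichostatin A for 8 hours and then the selected activator for 24. Confirm induction of Nrf2, Hmox1 and Nqo1 mRNA. Look for roughly half the aggregate signal, only in wild-type neurons given both drugs.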